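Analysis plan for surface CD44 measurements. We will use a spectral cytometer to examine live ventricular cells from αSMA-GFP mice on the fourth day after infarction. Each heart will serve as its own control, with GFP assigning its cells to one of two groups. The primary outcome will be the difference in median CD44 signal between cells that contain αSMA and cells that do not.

Harvest will move to day 10, when GFP and αSMA protein agree closely in both directions. In these hearts on day 4, most GFP-positive cells contain αSMA, but about four in five αSMA-positive cells lack GFP. The planned comparison would therefore place most of the cells of interest among the controls, whichever cytometer reads them. We accept losing the early time point. We will compare CD44 between the GFP groups on day 10, and describe the GFP-negative group as αSMA-negative only after staining a fixed portion for the protein.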